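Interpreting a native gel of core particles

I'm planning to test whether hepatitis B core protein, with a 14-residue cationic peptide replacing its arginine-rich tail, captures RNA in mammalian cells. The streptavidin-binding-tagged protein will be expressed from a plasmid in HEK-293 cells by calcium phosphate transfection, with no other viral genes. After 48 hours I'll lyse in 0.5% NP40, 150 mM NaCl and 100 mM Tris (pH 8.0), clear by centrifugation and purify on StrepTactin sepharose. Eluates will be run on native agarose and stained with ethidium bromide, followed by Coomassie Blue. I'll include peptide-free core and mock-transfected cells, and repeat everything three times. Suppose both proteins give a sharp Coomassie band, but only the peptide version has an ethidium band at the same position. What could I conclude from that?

Ethidium stains both RNA and DNA, so the question is which could travel from the cell to that band. Core protein is made in the cytoplasm, where RNA is abundant, and assembly places the cationic peptide mainly inside the shell. Without viral polymerase, captured RNA cannot be converted to DNA.

At lysis, NP40 leaves nuclei largely intact, so most chromosomal DNA is pelleted, along with any nuclear particles and much of the residual calcium phosphate precipitate. Some plasmid will remain soluble, but it cannot readily enter closed shells. StrepTactin then retains tagged protein while free nucleic acid washes away.

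To explain the signal, surviving DNA would have to accompany only the peptide version and migrate exactly with its sharp protein band. Free plasmid would run independently and should also appear with peptide-free core. Long DNA stuck to the outside would tend to smear particles or hold them in the well. Short packaged DNA fragments remain possible, but are unlikely to dominate given the excess of RNA during assembly.

Finally, ethidium can enter through the capsid pores, and the peptide-free Coomassie band shows that its missing fluorescence is not due to lost protein, provided the bands are comparable.

The result therefore supports peptide-dependent capture of nucleic acid by the particles, very probably RNA, with no other viral genes required. The stain alone does not establish chemical identity. That can be confirmed by extracting the contents and comparing RNase with DNase digestion, since intact shells could protect their cargo from either enzyme.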